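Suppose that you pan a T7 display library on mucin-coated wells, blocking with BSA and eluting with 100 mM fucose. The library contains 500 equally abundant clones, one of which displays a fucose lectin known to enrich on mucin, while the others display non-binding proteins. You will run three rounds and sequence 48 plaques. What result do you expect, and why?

Model answer: The selection is scored once, at a customary stopping point. Such deadlines mislead when a capable candidate has too far to go at its own pace, so that it is still invisible when scored. In T7 panning on glycans, net enrichment can be only about 15-fold per round. A clone starting at one in 10⁸ then needs at least six rounds to reach 10%, and plaque picking after three misses it.

That failure requires a long climb, which is absent here because the lectin starts at one in 500. Even tenfold enrichment per round would raise its odds to about two to one in three rounds. I expect the lectin in most of the plaques, so I would run the three rounds and sequence the 48 plaques as planned.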